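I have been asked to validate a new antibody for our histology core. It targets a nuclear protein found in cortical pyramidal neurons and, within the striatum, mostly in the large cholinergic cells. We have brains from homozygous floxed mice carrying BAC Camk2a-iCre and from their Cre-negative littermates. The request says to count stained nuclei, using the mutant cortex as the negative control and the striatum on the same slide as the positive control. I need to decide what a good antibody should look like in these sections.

Use the Cre-negative littermates as the positive control, and expect a good antibody to stain about 80–90% fewer striatal nuclei in the mutants if the gene deletes efficiently. The request assumes that Cre stays in projection neurons, but this line also recombines in roughly 80% of striatal cholinergic interneurons. By following it, I could reject an antibody for correctly reporting a deletion.

Staining for adult CaMKIIα would not help me, because even brief Cre expression leaves a permanent deletion. Nor would glancing at a reporter image, where these cells, under 2% of striatal neurons, disappear among labeled spiny neurons. Here is what I need to do.

1. I will confirm the exact driver in the colony records, since Camk2a lines can differ.
2. I will co-stain controls for the protein and choline acetyltransferase (ChAT). That gives me f, the fraction of protein-positive cells that are cholinergic. I will also record what fraction of cholinergic cells have the protein.
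3. I will request a cross of the driver to a Cre reporter and measure r, the fraction of ChAT-positive cells that are labeled.
4. I will predict the mutant-to-control ratio as 1 − f × r, assuming that other expressing cells are spared and old protein has cleared. If f is near 1 and r is 0.8, about a fifth should remain.
5. I will count positive nuclei per square millimeter in matched sections from both genotypes, allowing that our locus may recombine more or less readily than the reporter.
6. I will count ChAT-positive cells separately. Unchanged density would mean that surviving neurons have lost the protein, while a drop would suggest cell loss or reduced ChAT expression.

The 80% figure rests on limited evidence from the rostral dorsal striatum of young mice, so I will base the acceptance criteria on our own value of r.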